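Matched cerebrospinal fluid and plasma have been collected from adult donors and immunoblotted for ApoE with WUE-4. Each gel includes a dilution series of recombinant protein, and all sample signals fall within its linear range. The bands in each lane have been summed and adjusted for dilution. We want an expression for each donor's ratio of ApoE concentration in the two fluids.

Write signal as S = kAd, where k is the blot's sensitivity, A is amount and d is detectability. Sialylation lowers d for WUE-4, even on denatured protein. Hence S₁/S₂ = (A₁/A₂)(d₁/d₂), and a standard curve cannot supply the second factor. Removing sialic acid brings both d values to one, leaving A₁/A₂. Therefore, digest each fluid with neuraminidase until signal stops rising, blot beside buffer-only incubations, and divide the dilution-adjusted digested signals. Each mock/digested ratio estimates d. That estimate is your check, because the effect is known from liver cultures and its size in these fluids is uncertain.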